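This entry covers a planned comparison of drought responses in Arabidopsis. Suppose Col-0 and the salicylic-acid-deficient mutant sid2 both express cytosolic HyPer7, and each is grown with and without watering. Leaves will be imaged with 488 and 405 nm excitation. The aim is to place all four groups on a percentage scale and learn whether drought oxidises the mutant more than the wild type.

The customary calibration takes each group's DTT reading as zero, which assumes that DTT always lowers the ratio. In NahG Nicotiana benthamiana cytosol and plasmodesmata it raises it, giving an inflated minimum that understates oxidation. Whether sid2 or droughted Arabidopsis does likewise is not established, so use a quick control.

1. Take matched leaves from several plants in all four groups, because a watered wild type cannot vouch for a mutant or a stressed plant.
2. Infiltrate them with water or 10 mM DTT. Water accounts for the effect of infiltration itself.
3. Compare raw R = F488/F405 at three minutes. Resting values alone can look normal in tissue that responds backwards.
4. If DTT clearly lowers R in every group, calculate the operational index 100 × (R − Rmin)/(Rmax − Rmin). Use each group's DTT value as Rmin and its own three-minute reading in 10 mM peroxide as Rmax, since maxima may differ.
5. If any group stays level or rises, omit the percentages and compare all four groups relative to the watered Col-0 mock.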